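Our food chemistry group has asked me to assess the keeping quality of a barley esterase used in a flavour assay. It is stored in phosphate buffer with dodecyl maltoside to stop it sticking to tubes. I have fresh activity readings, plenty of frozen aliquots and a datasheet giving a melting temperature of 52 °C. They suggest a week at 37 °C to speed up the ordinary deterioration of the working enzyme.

On paper I have fifteen degrees to spare, but what was the enzyme dissolved in when that number was obtained? Detergent may bind the greasy interior of an opened protein and make opening easier. Knocking off a couple of degrees would only be a guess.

The case I remember is the wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold. Its midpoint is about 49 °C in detergent-free solution and about 37 °C with 0.75% CHAPS, which puts a sensible hold near 25 °C. A similar fall would leave my esterase only three degrees from its midpoint. However, CHAPS has not been isolated as the cause, and results differ between labs and proteins. My maltoside might even help, so I have to measure.

I'll start by asking the supplier which construct and buffer the datasheet describes. Unless both match ours, I'll treat 52 °C as a hint.

Next I'll heat the enzyme from 20 to 95 °C in the fluorimeter, once in our exact storage buffer and once without maltoside. From the tryptophan spectra I'll plot the intensity-weighted mean wavelength. The first transition's steepest point gives me Tm, and I'll also mark where the trace first bends away from baseline.

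That curve decides the incubator setting. I'll begin 10–12 °C under Tm and go lower if the bend has already started. Ten degrees corresponds to roughly 2% unfolded for a two-state transition of 300 kJ/mol, though that enthalpy is only illustrative.

Then I'll assay activity on the starting day and one, three and seven days later, always beside an aliquot from −70 °C. Rapid loss would make me question the setting. Neither full activity nor a lack of precipitate can replace the melt, since the enzyme could unfold, stay soluble and recover as it cools.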